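Dear colleague,

A geneticist would naturally assume that a tiny detection tag is harmless. Yet a twenty-residue protein fragment, apparently fully active, can stop working once tagged, possibly because it no longer folds or binds properly. A functioning mutant then passes for a dead one.

Similarly, spectroscopists attach a reference label, ATSL, to a carrier protein's swinging arm. The mass comes out right, but the arm can slow down, probably because the label docks on the protein. In both cases, the means of observation alters the thing observed.

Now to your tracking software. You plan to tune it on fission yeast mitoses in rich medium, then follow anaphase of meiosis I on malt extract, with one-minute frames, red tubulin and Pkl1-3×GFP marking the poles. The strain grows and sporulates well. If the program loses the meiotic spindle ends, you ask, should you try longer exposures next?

Your landmark is also a working part with something attached, and attachments can hinder work while leaving appearances intact. Pkl1 corresponds to the fragment or the arm, and good sporulation reassures no more than the correct mass does. You could blame your images for a spindle that really is misshapen.

Pkl1-3×GFP spindles lack protrusions in rich-medium mitosis, but expect microtubules to protrude in essentially every meiosis I anaphase, after a prolonged metaphase with a short spindle. So first film strains with and without the motor tag in rich-medium mitosis, malt-extract mitosis and meiosis I. Score protrusions by eye through spindle breakdown, and use the fusion only for phases that match. For anaphase, track cells with untagged Pkl1.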